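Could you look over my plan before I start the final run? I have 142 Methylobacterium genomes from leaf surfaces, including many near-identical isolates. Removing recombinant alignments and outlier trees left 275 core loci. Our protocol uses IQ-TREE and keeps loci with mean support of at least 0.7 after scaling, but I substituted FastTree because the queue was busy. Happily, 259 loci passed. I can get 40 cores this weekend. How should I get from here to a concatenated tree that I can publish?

Rescore all 275 loci with IQ-TREE in fast mode before you concatenate anything. Your protocol's cutoff belongs to SH-aLRT supports, and FastTree's SH-like values are typically much higher. Its fixed model may overstate support, and its treatment of identical sequences and tiny branches may contribute, though the cause is unsettled. Your filter has probably done very little, so be prepared to lose something like half the loci.

First, run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` as 40 parallel jobs. Expect it to take several times as long as FastTree did. If time is tight, narrow the candidate models with `-mset`. A more thorough search is unlikely to bring the scores up to FastTree's.

Second, compute each tree's mean over all internal branches, leaving the zeros in, and divide by 100. Apply your 0.7 cutoff to those numbers.

If you lose the weekend slot, recalibrate instead. Use double-precision `FastTree -nt -gtr -gamma`, and put about 50 representative loci through IQ-TREE as well. Try successively higher FastTree cutoffs and take the one with the fewest disagreements over which loci to keep. This is sensible but untested, so check it on loci outside that sample. If the programs order the loci very differently, wait for IQ-TREE.

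Third, look at the spread of scores and the proportion surviving. Should FastTree still accept nearly everything, check a further sample with IQ-TREE before describing those loci as informative.

Fourth, concatenate the survivors and run several independent IQ-TREE searches with model selection.

Finally, build a tree from all 275 loci and compare the two. Agreement with your present 259 would say little, since they are almost the same data. Do not assume the filtered tree is more accurate, as that has not been established. In the paper, put the program, models and retained proportion next to the cutoff.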